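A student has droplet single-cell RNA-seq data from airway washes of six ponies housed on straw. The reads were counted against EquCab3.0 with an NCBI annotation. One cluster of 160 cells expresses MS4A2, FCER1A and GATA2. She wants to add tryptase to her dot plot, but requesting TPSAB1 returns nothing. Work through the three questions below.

**1. What is the usual response, and why does it fail?**
People search unnamed loci, then blame dropout. This overlooks counts filed under another gene's valid symbol.

**2. Where should she look?**
She should rank the cluster's markers by fold change and inspect unexpected names, starting with RET, which appears to label tryptase in this annotation.

**3. What would justify relabelling?**
The candidate's protein in her reference should align closely with human tryptases, retain the catalytic histidine, aspartate and serine, and have about 275 residues. True RET has about 1,100.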